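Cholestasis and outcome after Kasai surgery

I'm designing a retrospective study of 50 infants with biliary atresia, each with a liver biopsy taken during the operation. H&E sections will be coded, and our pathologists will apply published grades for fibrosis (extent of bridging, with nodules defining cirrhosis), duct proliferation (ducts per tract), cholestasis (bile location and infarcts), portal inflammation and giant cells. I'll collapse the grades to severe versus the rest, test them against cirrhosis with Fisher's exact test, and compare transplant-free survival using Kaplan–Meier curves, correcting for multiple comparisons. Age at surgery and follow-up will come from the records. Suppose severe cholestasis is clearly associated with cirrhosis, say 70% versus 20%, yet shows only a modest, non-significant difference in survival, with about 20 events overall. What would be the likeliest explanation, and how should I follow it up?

Tissue handling could blur your cholestasis grade, since processing solvents extract some bile, acidic formalin deposits brown pigment, and strong staining can mask small plugs. However, the large plugs and infarcts that mark severe disease survive routine H&E preparation, so these effects should move few infants across your threshold.

Inconsistent grading could also dilute associations. It would need to be frequent to erase a strong survival effect, and would then tend to weaken the cirrhosis association too. Published criteria, coded slides and a 70% versus 20% contrast make that an unlikely main explanation.

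The larger limitation is having only 20 events. Even with balanced groups, you would need a hazard ratio of roughly 3.5 for 80% power, before multiplicity correction. If cirrhosis tripled the hazard and cholestasis added nothing, your proportions would give a ratio of only roughly 1.7.

The likeliest explanation is therefore a modest prognostic association that your cohort is too small to resolve. Report the hazard ratio with its confidence interval, without concluding that there is no effect. Then seek a multicentre cohort with roughly 110 or more events, using Cox regression with age at surgery and fibrosis to test whether cholestasis adds independent information.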